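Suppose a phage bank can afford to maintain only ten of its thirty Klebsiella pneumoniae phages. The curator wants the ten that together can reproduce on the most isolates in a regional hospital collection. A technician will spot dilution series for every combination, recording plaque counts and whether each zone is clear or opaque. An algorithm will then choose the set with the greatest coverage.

**1. Coverage is usually counted from plaques, which can miss hosts. How?**

Some clinical K. pneumoniae isolates give only an opaque zone yet raise the phage titre in broth, so a useful phage could be discarded. Counting every zone would exaggerate coverage, because most zone-only isolates give no rise.

**2. What should be done before the algorithm runs?**

Challenge every zone-only pair in LB, using exponential cells and 0.1 phage per cell. Titrate on the propagation strain at the start and, after removing cells, following 24 hours at 37 °C and 110 rpm. Include phage-only, isolate-only and propagation-strain flasks. The last must amplify, and any plaques from the isolate alone need identifying. A reasonable positive is a replicated increase larger than titration error and any phage-only change, even below tenfold.

**3. How should those positives affect the choice?**

They show amplification without establishing whether it came from the bulk stock, an enriched variant or a prophage. Nor do they demonstrate growth suppression, which needs killing curves. The curator should count them as a separately labelled class of hosts, exclude the broth negatives, and select the ten from that table.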